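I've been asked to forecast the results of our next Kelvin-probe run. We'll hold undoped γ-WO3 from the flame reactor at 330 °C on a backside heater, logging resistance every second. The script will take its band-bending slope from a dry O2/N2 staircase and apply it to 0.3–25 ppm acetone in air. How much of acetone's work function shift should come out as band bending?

The script allows a change of conditions to act through only one channel. If a second channel also responds, its contribution has to go somewhere, and it contaminates whatever is being estimated. I remember this from plant extraction: assume that weaker solvent affects only speed, when it also lowers the final yield, and you overpredict what waiting will recover.

For us, the permitted channel is band bending, and the forbidden one is an affinity change under oxygen. The resulting slope could make acetone's band-bending share too large or too small, and we'd explain the rest with imaginary chemistry.

So I won't promise a percentage. This particular oxide can trace a non-monotonic resistance–work function curve under oxygen, perhaps because adsorbed molecules change the surface dipoles. Acetone at fixed oxygen can still give a good log-linear plot, and its slope is then more informative.

I'll have the script reject the reference unless R and φ both increase reversibly and ln R is linear in φ. It will fit acetone independently to ln(R/R_air) = Δφ/(mkT), with kT at 52 meV. If oxygen is rejected, I'll report acetone's m, and give the band-bending share only as a range across plausible reference slopes.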